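A metabolic engineer who sees unconverted acid naturally assumes that the microbe needs a faster enzyme. Yet a much slower variant, unremarkable in flasks, can make more alcohol in a fermenter, possibly because less toxic aldehyde builds up along the way. Strengthening one step can weaken a whole process, and a convenient small test may conceal the cost.

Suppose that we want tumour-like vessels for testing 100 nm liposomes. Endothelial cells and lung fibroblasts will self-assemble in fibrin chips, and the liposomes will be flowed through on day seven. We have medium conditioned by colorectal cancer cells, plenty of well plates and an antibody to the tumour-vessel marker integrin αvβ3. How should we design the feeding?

Here too, we must decide how hard to drive a system that has to keep working. The cases share a pattern, though not necessarily a mechanism.

| Part | Microbe | Chip |
|---|---|---|
| Drive | Enzyme speed | Conditioned fraction |
| Tempting guide | Flask conversion | Integrin in plates |
| Cost of excess | Poorer growth | Distorted vessels |
| Real test | Fermenter yield | Perfusion |

Choosing by integrin would favour too strong a dose. At one-half or more, the marker keeps rising while perfusion becomes unreliable, so liposomes may never enter.

Use about one-third conditioned medium from 48 hours. Withdraw supplemental VEGF and FGF at 24 hours, the schedule on which this dose works, but also pilot keeping them, which gives perfusable unconditioned networks in some labs. Because the limit rests on qualitative evidence from one line, try fractions around and below one-third. Choose one that makes vessels tortuous while letting 70 kDa dextran cross on day seven.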